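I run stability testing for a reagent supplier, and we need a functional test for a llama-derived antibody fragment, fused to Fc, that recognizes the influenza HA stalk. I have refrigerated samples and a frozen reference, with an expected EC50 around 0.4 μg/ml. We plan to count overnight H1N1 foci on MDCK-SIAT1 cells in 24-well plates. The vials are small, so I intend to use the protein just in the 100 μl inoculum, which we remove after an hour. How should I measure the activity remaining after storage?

Reserve your protein for the overlay, and economize on preincubation if you must. Foci grow through spread after the inoculum is gone, and restricting that spread can supply most of a stalk binder's measured activity. Your design might read an order of magnitude weak even for intact material.

This is not established for your format, so qualify it with the reference first. Compare continuous, overlay-only and inoculum-only exposure in triplicate, taking the last up to 40 μg/ml. Skip preincubation only if the overlay-only EC50 matches the continuous one within assay variation.

For each sample, adsorb 30 to 60 focus-forming units per well for an hour at 37°C. Swap the inoculum for 0.5% Avicel containing protein at final concentrations from 20 to about 0.009 μg/ml, in threefold steps. Stain nucleoprotein at 16 to 20 hours, scoring only clusters of five or more cells. Obtain EC50s by fitting 100 × (1 − treated foci / untreated foci) against log concentration. Percent remaining activity is 100 × reference EC50 / sample EC50. Write the exposure schedule and cluster cutoff into the specification beforehand.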